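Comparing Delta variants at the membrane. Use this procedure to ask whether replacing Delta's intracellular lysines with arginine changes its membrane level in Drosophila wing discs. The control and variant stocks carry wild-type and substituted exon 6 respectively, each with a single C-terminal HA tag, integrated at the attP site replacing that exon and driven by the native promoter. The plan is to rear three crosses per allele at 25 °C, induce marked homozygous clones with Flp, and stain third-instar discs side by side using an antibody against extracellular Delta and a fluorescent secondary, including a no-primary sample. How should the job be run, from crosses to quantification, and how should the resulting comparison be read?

The antibody recognises Delta from either chromosome, so the comparison must be made within homozygous clones, where all Delta comes from the engineered allele. The HA tag or the sequence left by integration might alter Delta's abundance or trafficking. However, both alleles carry the same tag at the same site under the same promoter, so those effects are shared. To mislead, they would have to act very differently on the two proteins, and there is little reason to expect that, especially as HA contains no lysine to replace those removed.

Cross each FRT-bearing allele to the matching marked FRT stock carrying Flp, with three crosses per allele at similar larval density. With heat-shock Flp, induce clones for about an hour at 37 °C in the first or second instar, then return the larvae to 25 °C. Dissect wandering larvae in cold medium and apply the primary antibody on ice without detergent, so that only surface Delta is labelled. Wash, fix and add the secondary, processing both genotypes and the no-primary sample together.

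Collect confocal stacks of coded discs at identical, unsaturated settings. Measure signal along cell outlines in clone interiors and subtract the no-primary background. Because Delta expression is patterned, choose comparable disc regions and divide each value by that of nearby heterozygous or twin-spot tissue, preferring twin spots because their genotype is the same for both alleles. Average clones within discs and discs within crosses, using about ten discs per cross, and report the variant-to-control ratio with a confidence interval based on the crosses.

A ratio reliably above one means that the substitution raises Delta's steady-state membrane level, and a ratio below one means that it lowers it. A ratio near one with a narrow interval means that it makes little difference. A reproducible difference can be attributed to replacing the lysines.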